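Dear colleague,

When several things feed one signal, assigning it all to the interesting one inflates that one's share. Attach dye to a preparation of virus-like particles, and a minority of ordinary cell vesicles, purified alongside them, can take nearly all the label. The tube glows convincingly, but only imaging individual particles reveals where the dye sits. This bears on your next experiment.

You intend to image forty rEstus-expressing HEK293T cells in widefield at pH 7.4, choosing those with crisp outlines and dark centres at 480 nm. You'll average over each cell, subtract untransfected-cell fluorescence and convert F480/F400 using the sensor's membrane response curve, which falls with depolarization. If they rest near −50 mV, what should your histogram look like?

Each cell average pools its sources as that tube does. The plasma membrane corresponds to the wanted particles, and internal compartments to the vesicles. With rEstus, those compartments can be almost invisible at 480 nm but bright at 400 nm, probably owing to acidity. Expect a histogram shifted positive and broadened. Depending on the calibration, 10% extra F400 makes −50 mV read about −41 mV, and 20% makes it about −35 mV.

A dark centre therefore doesn't justify averaging the whole cell, and a blank without sensor cannot remove this voltage-insensitive light. Select just the visible rim in the 480 nm image. Lay that band over the 400 nm image, cut out parts touching internal spots, and calculate the ratio from the same surviving pixels in both, treating your calibration cells identically.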